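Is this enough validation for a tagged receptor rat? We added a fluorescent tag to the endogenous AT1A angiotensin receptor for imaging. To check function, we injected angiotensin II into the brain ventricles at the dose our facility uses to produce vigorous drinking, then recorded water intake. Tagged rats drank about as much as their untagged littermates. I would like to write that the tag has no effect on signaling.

You have ruled out complete loss of function. However, a dose chosen for vigorous drinking probably sits near the top of the curve, where a receptor needing ten times more ligand may still deliver almost the whole response. Using the rat's own peptide does not prevent this.

Make fourfold dilutions of angiotensin II and find the weakest that reliably makes untagged littermates drink. There is no universal amount, so this has to come from your animals. Run both genotypes with vehicle, that dose, and about five times as much. Keep the peptide the same, or you will confuse a ligand difference with a dose effect. Account for baseline drinking and test the genotype-by-dose interaction.

Poor drinking that recovers at the higher dose points to lost potency. No response to either warrants a potent synthetic agonist and a look at whether the receptor reaches the surface. Raise the low dose if the controls ignore it, and reduce it if everyone drinks maximally.

Concentration-response curves for tagged and untagged receptors in cells, at matched expression, would help pin any shift on the tag.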